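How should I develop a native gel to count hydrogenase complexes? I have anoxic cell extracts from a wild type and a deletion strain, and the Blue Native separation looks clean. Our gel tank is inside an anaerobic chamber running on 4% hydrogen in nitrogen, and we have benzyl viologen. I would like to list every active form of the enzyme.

Best answer: Stain under 100% H2. Hydrogen is the substrate and helps reactivate oxidized [NiFe] enzymes, so your chamber's few percent can leave even a major complex invisible.

Working inside the chamber, seal the gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. Flush with pure hydrogen at a safely vented station, maintain that atmosphere, and photograph until no new bands appear. Count those missing from the deletion lane.

The evidence comes from one enzyme, so check yours against a duplicate stained in chamber gas, matching load, dye and time.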